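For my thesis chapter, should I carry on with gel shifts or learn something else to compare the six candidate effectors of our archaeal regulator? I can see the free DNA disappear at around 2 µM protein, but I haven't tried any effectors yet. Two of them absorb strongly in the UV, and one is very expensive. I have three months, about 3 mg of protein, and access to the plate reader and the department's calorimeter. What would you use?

I'd carry on with gel shifts to screen all six, then use the calorimeter on the best one or two. Gels already work for you, tolerate UV-absorbing compounds and need very little material. For a 25 kDa protein, a 20 µL reaction at 2 µM uses just 1 µg.

1. First, check that the disappearing DNA becomes a discrete complex. If it smears or sticks in the wells, you may be seeing aggregation, and compounds that change solubility will look like effectors. Titrate about 0.05 to 5 µM protein against 5 to 20 nM operator and a scrambled control. If it aggregates, spin the protein and try 150 to 300 mM KCl with 0.01% Tween 20.

2. Screen at a protein concentration that shifts half the probe, so you can see both stronger and weaker binding. Try each compound at 0.1 and 1 mM, with neutralised stocks and matched solvent controls. If your organism is a thermophile, incubate warm.

3. For hits, run an effector dilution series, then protein titrations with and without effector, in triplicate. Quantify free DNA, discrete complex and any well signal separately, relative to the DNA-only lane. If free DNA returns without the complex fading, the compound may just be preventing aggregation, so check the Kd in solution with spun samples.

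4. Reserve about 2 mg for ITC to show direct effector binding. Start with 30 to 50 µM protein and ten times that concentration of ligand, in identical buffer, with a ligand-into-buffer blank. Each run takes roughly 0.3 mg in a small-cell instrument, but about six times more in a large one, so check which you have.

Weakly bound effectors can dissociate during electrophoresis, so retest negatives with the compound in the gel and running buffer. For the expensive one, use a small-volume solution assay instead.

If your plate reader measures polarisation, fluorescence anisotropy with a fluorescein-labelled operator is that assay, and I'd switch to it altogether if the gels stay smeary. UV absorbance rarely interferes, but include compound-only wells.

Allow two weeks for optimisation, a month for screening and titrations, and two weeks for ITC, leaving a month for repeats and writing.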